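A plant physiologist feeding labelled carbon dioxide to maize would naturally assume that all the malate that becomes labelled is working in photosynthesis. But the final plateau can overstate that pool, probably because other stores of malate slowly pick up label too.

Likewise, a cell biologist might read faster weight gain at the start of mitosis as faster biosynthesis. The extra can come from swelling, possibly through ion uptake. In both cases, one number collects two contributions and is named after one.

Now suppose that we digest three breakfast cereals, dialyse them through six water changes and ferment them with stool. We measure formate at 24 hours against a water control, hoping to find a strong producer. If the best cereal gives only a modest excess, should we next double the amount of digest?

Our excess is the plateau, or the weight gain, and its second contributor is formate that the cereal brings along. Acids can survive even this much dialysis, and water cannot stand in for them. Doubling the digest would double any such load, so we might celebrate an increase that we had poured in ourselves.

We need no isotope or inhibitor to separate the two, because one is there from the outset. Repeat the run, sampling every culture immediately after inoculation and at 5, 10, 16 and 24 hours. Subtract each vessel's own starting value, then the control's change. Only a positive result supports net production from that cereal.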